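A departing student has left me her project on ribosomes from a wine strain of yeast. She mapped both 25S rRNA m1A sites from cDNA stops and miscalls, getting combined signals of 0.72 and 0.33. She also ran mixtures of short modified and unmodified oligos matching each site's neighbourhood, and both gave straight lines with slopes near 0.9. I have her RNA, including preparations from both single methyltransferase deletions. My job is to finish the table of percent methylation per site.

Dividing by 0.9 would fill the table, but that slope describes the oligos. In full-length rRNA, the enzyme may slip past m1A and put in the correct T far more often, and more at one site than the other. Folding is the suspected reason, though that is untested. The evidence is too narrow to supply a correction factor, so I need to check our own material.

First I'll use the deletions to confirm each signal and correct for background. Provided truncated and extended cDNAs were recovered equally, the corrected signal is a floor, and the ceiling is 100%. The 0.33 site might even be the more methylated one.

The table's real entries must come from nucleoside LC-MS on 25S rRNA purified from her preparations, spiked with an isotope-labelled standard. Multiplying m1A/A by the adenosines per molecule gives m1A per rRNA. Each deletion leaves one site to measure, and their sum should match the parent strain, allowing for roughly 10% error. Until then, I'll enter bounds and call neither site lower.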